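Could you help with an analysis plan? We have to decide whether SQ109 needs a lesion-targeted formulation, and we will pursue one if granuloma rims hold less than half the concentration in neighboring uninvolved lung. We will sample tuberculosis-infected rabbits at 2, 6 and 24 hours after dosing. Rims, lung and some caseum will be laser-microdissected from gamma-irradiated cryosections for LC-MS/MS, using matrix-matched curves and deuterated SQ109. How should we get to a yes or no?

Your numbers will come from tissue that is irradiated, sliced and dissected before it ever meets the internal standard. Drug lost along the way, or never released from the slice, goes uncounted. For SQ109, expect rims to fall about tenfold short of whole cellular lesion homogenates, and lung about 2.5-fold short of lung homogenates. Equal concentrations would therefore give a ratio near 0.25 and trigger your formulation project.

1. Reserve unirradiated lung and cellular lesions from the same rabbits for homogenates. The decision depends on having these. Choose lesions that closely resemble your rims, since a poor anatomical match could scale away a true difference.

2. Dissect briskly, optimize extraction and freeze caseum without delay. Watch whether the gaps shrink, but expect those above to remain despite good technique.

3. In a few animals, assay each tissue as a homogenate, an immediately extracted section and a neighboring microdissected section, matched for anatomy and irradiation, alongside the unirradiated homogenate. A fall confined to the dissected section implicates handling. A fall in both sections implicates sectioning, extraction or calibration.

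4. Fit one factor for rims and another for lung, each as unirradiated homogenate concentration divided by microdissected concentration. Then use corrected ratio = raw ratio × rim factor ÷ lung factor. Confirm that scaled values track homogenates across rabbits and all three times.

5. For caseum without a homogenate, start from the rim factor. Its accuracy there is unknown, so keep only conclusions that hold over a plausible range.

Is this certain to give the true ratio? No. It takes homogenates as the truth, so agreement with them demonstrates consistency and leaves accuracy unproven. The reason for the gap also remains open, though this anchor helps whether handling, extraction or irradiation is to blame. Apply your one-half threshold to the corrected ratio, and pursue the formulation only if that ratio falls below it.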